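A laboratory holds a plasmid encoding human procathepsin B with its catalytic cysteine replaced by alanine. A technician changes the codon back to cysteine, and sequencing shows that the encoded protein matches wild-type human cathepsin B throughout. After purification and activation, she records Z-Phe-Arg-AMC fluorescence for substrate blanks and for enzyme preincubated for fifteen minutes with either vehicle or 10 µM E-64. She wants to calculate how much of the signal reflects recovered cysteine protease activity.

Inhibition by E-64 requires both a catalytic cysteine and a cleft that positions the inhibitor. A naturally inactive paralog carries additional substitutions, so restoring its cysteine may yield activity that resists inhibition. Such a protein is assayed straight after brief activation and judged against its inactive parent. Here the repaired sequence is entirely wild type, so the ordinary E-64 test applies.

While little substrate has been consumed, fluorescence rises linearly and independent contributions add. Let b be the blank slope, c the contribution of cysteine protease, and u that of other enzymes. The vehicle slope is V = b + c + u.

Excess E-64 irreversibly inactivates essentially all normal cathepsin B, leaving I = b + u. Equal preincubation makes the two samples comparable. Subtraction gives c = V − I, and the residual fraction is R = (I − b)/(V − b).

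She should expect V well above background and R near zero, and can read that as recovered activity. A substantial residual would call for checking the inhibitor stock and looking for a contaminating protease.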